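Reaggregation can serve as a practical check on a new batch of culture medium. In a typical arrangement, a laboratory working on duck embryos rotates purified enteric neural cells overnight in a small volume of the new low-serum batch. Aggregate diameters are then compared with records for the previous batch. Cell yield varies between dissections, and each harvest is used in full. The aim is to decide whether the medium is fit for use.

Test both batches on one preparation diluted to about 0.3 million cells/ml. Using whole harvests can condemn good medium, because self-limiting growth does not ensure a constant diameter. Above approximately 0.5 million cells/ml, quail aggregates tend to become smaller, and their number consequently climbs faster than cell input. A generous harvest can thus mimic a medium that weakens adhesion. For duck cells this is only a provisional expectation. Verify it by comparing 0.2, 0.3, 0.5 and 1.0 million cells/ml in trusted medium, and keep routine tests within the range where diameter stays level.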